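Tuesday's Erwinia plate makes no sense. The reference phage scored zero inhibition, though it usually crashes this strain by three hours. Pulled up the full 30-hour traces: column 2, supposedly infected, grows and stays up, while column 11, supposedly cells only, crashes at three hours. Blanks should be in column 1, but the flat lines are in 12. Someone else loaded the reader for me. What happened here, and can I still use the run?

The plate almost certainly went into the reader rotated by 180 degrees. That puts your blanks in column 12 and swaps columns 2 and 11, which explains all three observations. Your reference phage crashed the culture on schedule, but the analysis treated those wells as the uninfected control, so it scored no inhibition.

You can very probably use the run. Keep the original export untouched and remap a copy, remembering that rotation reverses the rows as well: A1 becomes H12, B2 becomes G11, and so on. If the data are a list of all 96 wells in order, simply reverse the labels. Start from raw absorbance and redo the blank subtraction and scoring, since any automatic correction used the wrong wells.

Before trusting the sample identities, check something that distinguishes top from bottom, such as an empty well, a dilution series or a control present in only some rows. If both rows and columns are reversed, it was rotated. If only the columns are reversed, the plate was probably filled in mirror order or the template is backwards, and you should flip only the columns. Your colleague may remember which way A1 faced, and if you still have the plate, clear blanks in physical column 1 support a loading error.

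After remapping, the blanks should be flat, the cells-only wells should grow normally, replicates should agree and the reference should give its usual score. If so, keep the run and record the correction. If you can't establish the row order and different rows held different treatments, use only the comparisons that don't depend on it and repeat the rest.

For next time, mark the A1 corner on the plate's side, since lids can go on either way, and put a matching mark by the reader tray. One extra medium-only well in an off-centre position, such as B3, makes the orientation obvious from the data alone.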